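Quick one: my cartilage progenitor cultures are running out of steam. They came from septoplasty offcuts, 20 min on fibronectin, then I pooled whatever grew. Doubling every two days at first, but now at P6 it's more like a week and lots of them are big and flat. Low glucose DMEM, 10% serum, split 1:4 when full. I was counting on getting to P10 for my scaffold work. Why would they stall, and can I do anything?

This sounds like replicative senescence in a pool that may be mostly ordinary chondrocytes. About half of a septal digest can stick to fibronectin in 20 minutes, so pooling needn't give you long-lived progenitors. Enrichment varies between labs, so next time count what attaches and grow unsorted cells alongside. Your splits alone add about twelve doublings to those in the first flask, and serum alone, with repeated confluence, probably hastened the decline.

The big, flat cells won't recover, so go back to your earliest vial or fresh tissue. Use DMEM/F12 with 10% serum and 5 ng/ml FGF2, optionally with 1 ng/ml TGF-beta1. Seed at 3,000 to 5,000 cells per cm², feed every two to three days and split at 70 to 80% confluence. Use 5% oxygen if you can.

Mycoplasma or a poor serum lot can also slow growth, so test for the first and check whether you changed bottles. Then give one P6 flask FGF2 and different serum for a week. Renewed growth points to the medium, while little change and widespread senescence-associated beta-galactosidase staining in subconfluent cells support senescence.

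I'd plan the scaffolds around P3 to P4, since cartilage-forming ability often fades before growth does. Half a million cells become 32 million in just three 1:4 splits, so keep every flask and bank plenty at P1 or P2. If you really need P10, plate at low density, expand individual colonies and keep those that sustain fast growth, checking that they still make cartilage in pellets.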